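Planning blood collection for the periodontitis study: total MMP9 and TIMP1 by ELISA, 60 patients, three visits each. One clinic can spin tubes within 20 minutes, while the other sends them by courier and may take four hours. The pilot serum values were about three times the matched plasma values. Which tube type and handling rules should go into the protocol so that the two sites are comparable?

I would use citrate plasma, spun and frozen at each clinic within the same time window. Your threefold difference is expected, because clotting releases MMP9 from leukocytes and TIMP1 from platelets. Both can also leak out while anticoagulated blood waits, so a small centrifuge at the second clinic is your best investment.

First confirm that both ELISAs accept citrate. If they do not, use a plasma type validated for both, usually lithium heparin, and keep it throughout.

1. Draw blood before probing or treatment, at a similar time of day for each visit. Use the same 3.2% citrate tubes at both sites, with minimal tourniquet time and a discard tube first.
2. Fill to the line, since the liquid anticoagulant dilutes the sample, and invert gently. Keep tubes upright at room temperature.
3. Spin within 30 minutes at 1,500 to 2,000 g for 15 minutes, and remove the plasma while staying about 5 mm above the buffy coat.
4. Spin the plasma again at 2,500 g for 15 minutes to remove residual platelets, using identical settings at both sites.
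5. Freeze at least four 250 µl aliquots at −80°C within two hours. A clinic without that freezer can use dry ice for holding and shipping.
6. Record draw, spin and freezing times, hemolysis and any recent infection.
7. Assay once-thawed aliquots in duplicate using one kit lot. Keep each patient's three visits on one plate, mix sites across plates, and include a pooled plasma control.

If local spinning is impossible, test matched tubes from 8 to 10 people, including patients, after 30 minutes, two hours and four hours under courier conditions. Accept the delay if both analytes stay within a preset limit, such as 15%. Otherwise, impose the same fixed delay at both clinics, accepting some added noise. Keep each patient at one site and include site in the analysis.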